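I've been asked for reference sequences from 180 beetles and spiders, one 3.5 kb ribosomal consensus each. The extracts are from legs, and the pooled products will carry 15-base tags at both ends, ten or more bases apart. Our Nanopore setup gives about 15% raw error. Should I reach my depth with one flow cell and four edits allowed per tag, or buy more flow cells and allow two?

The cheaper route gets its extra data by accepting more doubtful identifications. On paper it's safe, since 2 × 4 + 1 is less than ten. But any error-correcting code can give the wrong owner when the damage exceeds its allowance or the decoder looks in the wrong place. Insertions and deletions can also bring labels closer than a mismatch count suggests.

So some of my bonus beetle reads could be spider, and I'd deposit faulty references with reassuring coverage. In plant amplicons with this tag design, going from two edits to four raises average consensus error about tenfold, to roughly 2%, probably through such mixing. For arthropods that's a suspicion, though I see nothing that would protect them.

I'll take the second route, with both tags required, and budget for 100 or more filtered reads per animal. Anything under 30 gets a try at three edits, then resequencing. I'll also leave some tag combinations unused, demultiplex at several settings, and stay below any jump in their share of reads. To decide when to stop buying flow cells, I'll repeatedly subsample a few deep specimens, score the consensuses against Illumina references, and keep sequencing if error is still falling at my planned depth.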